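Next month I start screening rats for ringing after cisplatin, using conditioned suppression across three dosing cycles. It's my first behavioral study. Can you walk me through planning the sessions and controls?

Train first, then test in the recovery window after each cycle. Cisplatin causes nausea, kidney injury and hearing loss, all of which can distort suppression scores.

1. Choose the task. I'd have rats lick during sound and suppress in silence, so tinnitus appears as extra licking in silence. Avoid combining water restriction with dosing, which worsens kidney injury. Sucrose solution with mild food restriction is a good option, but keep it away from dosing days to prevent taste aversion.
2. Allow four to six weeks for training, even if dosing has to wait. Run 30-minute sessions five days a week, using the lowest effective shock, often 0.3 to 0.5 mA. Taper to shocking at most half of silent licks, capped at ten per session. Finish with five stable baselines.
3. Pilot the dose in a few spare rats. Around 2 to 3 mg/kg per cycle, two weeks apart, is a cautious start, though hearing loss may require more. Agree on saline support and humane endpoints with your vet, weigh daily, and treat bedding as cytotoxic waste.
4. Randomize about 12 rats to cisplatin and 8 to saline, with identical handling. In separate trained rats, use salicylate (about 300 mg/kg, two hours before testing) as a positive control.
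5. After each cycle, give free food and water for at least five days. Once weight stabilizes, run two or three test sessions, and repeat a month after the last dose.
6. Never reward silence, and keep the final training shock schedule in both groups. Over this many tests, unshocked suppression fades and even controls can look positive. Noise-induced tinnitus-like licking can survive mild, capped shock, but that is less certain for cisplatin, so watch for scores falling after shocks within test blocks.
7. Measure ABRs at baseline and after each test block. Keep cues clearly audible, since cisplatin affects high frequencies in both ears first.
8. Score silent licks relative to sound licks, blind to treatment. Define positives beforehand, such as two consecutive sessions above the saline mean plus two standard deviations.

Discard sessions where sound licking falls below half of baseline, since a sick rat can look tinnitus-free.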